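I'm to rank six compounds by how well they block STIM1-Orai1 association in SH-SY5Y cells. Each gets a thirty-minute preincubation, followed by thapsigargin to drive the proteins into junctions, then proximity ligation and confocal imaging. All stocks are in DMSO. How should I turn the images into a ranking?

My targets will be bunching up, and close neighbours tend to be scored as one. Grouping neural responses can similarly undercount the variables they encode, probably partly because related groups blend.

If ligation products blend too, which is untested, counts could understate the response and make a good blocker indistinguishable from DMSO.

These spots can swell while their number holds, so I can't equate equal counts with equal association. Since other labs do get increases in number, I'll check ours first: DMSO with and without thapsigargin, plus single-antibody controls. I'll hold amplification time and threshold constant, leave watershed off, and record count, area and intensity. Whichever shows stimulation most reproducibly becomes my ranking measure before I test any compound.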